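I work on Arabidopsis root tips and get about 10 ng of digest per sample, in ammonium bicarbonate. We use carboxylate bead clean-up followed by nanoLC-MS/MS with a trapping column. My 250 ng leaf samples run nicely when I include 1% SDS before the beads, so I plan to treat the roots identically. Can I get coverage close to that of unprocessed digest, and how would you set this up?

A quick run with your leaf recipe would make root tips look far poorer in peptides than they are. SDS tolerance depends on input: 250 ng withstands even 5%, whereas at 10 ng your 1% would widen peaks and leave only about a quarter of the identifications.

Switch to 0.01–0.1% polyethylene glycol before SP2. On your trapping setup, it may even beat unprocessed digest by roughly a tenth.

Keep a 2% aqueous solution of PEG 200, 400, 600, 3000, 4000 and 8000 in equal proportions. To 14.25 µL of root digest, add 0.75 µL of that solution, 6 µL of beads (50 µg/µL) and 399 µL of acetonitrile, in that order. Let it bind for five minutes, magnetize and give two acetonitrile washes. Recover twice into 54 µL of 2% acetonitrile, centrifuge, concentrate and acidify. Inject from 0.001% PEG 20,000.

Whether 0.1% really outperforms 0.01% is uncertain. Try both on diluted leaf digest alongside additive-free and unprocessed controls, three replicates apiece, and favour 0.01% if they tie.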